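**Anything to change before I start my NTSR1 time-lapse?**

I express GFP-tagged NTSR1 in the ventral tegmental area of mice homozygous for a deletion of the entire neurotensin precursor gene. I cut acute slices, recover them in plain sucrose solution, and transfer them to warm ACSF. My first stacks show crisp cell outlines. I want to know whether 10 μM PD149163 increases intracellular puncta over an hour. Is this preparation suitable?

**Best answer**

Keep your ordinary recovery, and compare each slice with its own baseline stack. Recovery needs extra care when cutting can release neurotensin, which probably pulls receptors inside before imaging and shrinks the later response. In that case, you would hold slices in 1 μM SR48692 until they reached the microscope. Your mice lack the precursor, so they have no neurotensin to release, and an antagonist would only add something to wash out. Apply PD149163, image every 15 minutes for the hour, and run untreated slices alongside.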